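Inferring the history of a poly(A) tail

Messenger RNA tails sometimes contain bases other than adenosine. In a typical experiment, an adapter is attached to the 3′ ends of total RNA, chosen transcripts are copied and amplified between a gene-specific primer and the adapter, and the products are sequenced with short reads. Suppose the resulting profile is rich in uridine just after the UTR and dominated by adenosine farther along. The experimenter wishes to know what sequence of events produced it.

Every read in this profile passed through the same ligation and anchored PCR. Such libraries can show uridine about level with adenosine at the first position when other approaches show little or no excess. Preferential recovery of short tails, homopolymer errors and untrimmed UTR are possible explanations, but none is established. Checking the junction against the genome is worthwhile, yet no reprocessing can show which molecules the library missed.

The decisive step is therefore to measure the same transcripts, at the same stage, through a different preparation. Sequence ribodepleted RNA and select reads that cross into the tail. A few dozen per transcript can separate one half from a few percent. For each method, divide the uridines at each position by the tails extending that far, then compare occurrence, abundance and location in turn.

Build a history only from features that agree, and present the others as amplicon observations that may be technical. How widely the discrepancy occurs is poorly known, and some tails really do begin with uridine, so each system needs its own check.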